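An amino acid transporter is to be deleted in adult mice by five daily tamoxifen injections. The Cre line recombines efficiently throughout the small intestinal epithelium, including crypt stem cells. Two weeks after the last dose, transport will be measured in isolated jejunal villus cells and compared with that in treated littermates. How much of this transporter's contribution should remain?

A recently disabled system is serving as a zero, and such systems can retain surprising activity. An overexpressed receptor mutated to "uncouple" it can still give a sizeable calcium signal, probably because a small working pool is amplified.

After gene deletion, the corresponding pool would be old protein in surviving cells. Kidney tubule cells keep LAT4 for weeks, so early measurements understate its role, and studies wait about five weeks.

Villus cells, however, are shed and replaced within days. Those assayed here will descend from recombined stem cells, after several rounds of renewal. Expect essentially all of this transporter's contribution to be gone, and run the assay at two weeks as planned.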